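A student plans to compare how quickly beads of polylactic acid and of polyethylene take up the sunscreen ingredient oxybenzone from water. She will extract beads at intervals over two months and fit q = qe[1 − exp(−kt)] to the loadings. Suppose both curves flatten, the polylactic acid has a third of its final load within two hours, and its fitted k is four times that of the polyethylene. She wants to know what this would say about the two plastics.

**Question 1. Would it show that polylactic acid approaches equilibrium four times as fast?**

It would not show that yet. A fast rise before slower uptake is known for cadmium and organics in polystyrene and for organics in polypropylene. There, an exponential forced through zero merges the two timescales, often doubling k relative to the fitted slow phase and occasionally raising it tenfold. For her polymers this is a risk to check, and the large two-hour load is a good reason to do so. Unequal blending could account for the difference or reverse it.

**Question 2. How should she check?**

She first confirms that sorption is linear, that solution depletion stays within 10%, and that the flattening is a real approach to a plateau. Without one, fitted values can vary between models by orders of magnitude.

She then fits q = qe − (qe − q0)exp(−kt), letting q0 float and excluding (0,0). Both changes are needed, as the origin would preserve most of a large gap. A substantial q0 with a reduced k indicates merged phases.

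That correction is incomplete, and merging can occur with q0 near zero. For both plastics she therefore also fits dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], solved from q(0) = 0. The parameters are the initial rate r0, the relaxation time τ, the equilibrium load qe and the slow constant k. She examines early and late residuals and repeats the fits from different initial guesses. Closer agreement alone does not prove this k correct, given the two additional parameters.

**Question 3. What should she conclude?**

If neither refit changes k much or is clearly better, her original values stand. Otherwise she reports the fast and slow phases separately, with a range wherever the data cannot choose between models. She ranks polylactic acid as faster only if it wins under both refits, and if they disagree she reports the ranking as unresolved.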